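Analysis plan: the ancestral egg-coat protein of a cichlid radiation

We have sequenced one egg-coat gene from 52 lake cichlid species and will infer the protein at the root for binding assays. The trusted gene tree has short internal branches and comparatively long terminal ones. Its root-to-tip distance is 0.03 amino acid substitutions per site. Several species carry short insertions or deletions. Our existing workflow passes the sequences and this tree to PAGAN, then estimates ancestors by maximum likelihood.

A height of 0.03 substitutions per site means that these proteins are nearly identical, so the gaps will be flanked by residues whose homology is plain. At this depth, aligners usually give much the same ancestor.

Supplying a correct guide tree to PAGAN or Clustal Omega can harm root reconstruction when a star-like family is also highly divergent and rich in indels, at around one substitution per site and 0.05 indels per substitution. Such data would call for MAFFT L-INS-i or E-INS-i. Our tree has that shape but is roughly thirty times shallower, so we will retain the existing workflow.

We will align once in PAGAN with the trusted tree as its guide. The untrimmed alignment and the same tree will then be used for marginal reconstruction, with ancestral gaps inferred by likelihood. We will report the most probable root sequence together with its posterior probabilities at each site, confirm that its length resembles those of the living species' proteins, and submit it for synthesis.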